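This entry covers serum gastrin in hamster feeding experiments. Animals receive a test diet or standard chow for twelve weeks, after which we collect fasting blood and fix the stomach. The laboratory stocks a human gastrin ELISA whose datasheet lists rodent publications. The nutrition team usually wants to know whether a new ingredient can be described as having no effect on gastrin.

It is customary to accept any plate with good standards, but these only demonstrate detection of human gastrin. A human kit published for mice can miss their established hypergastrinaemia. That evidence is slight and does not cover hamsters, so test the kit directly.

1. Obtain sera from about four hamsters under sustained, strong proton pump inhibition, with acid suppression verified, and four matched untreated animals. This step matters most, because it supplies raised native hormone.
2. Fast animals equally, separate blood cold and store spare aliquots at −80 °C, so that handling is comparable and retesting is possible.
3. Run spikes and dilute high serum into the normal range. These probe interference and sensitivity, but cannot replace step 1.
4. Compute exp(mean ln suppressed − mean ln untreated), with a log-scale Welch interval, before examining diets. A missing or much reduced rise means that a dietary effect could also be hidden.
5. If the controls fail, withhold any claim of no effect. Move to a radioimmunoassay shown to detect raised gastrin in this species, since repeating the kit would repeat its weakness.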